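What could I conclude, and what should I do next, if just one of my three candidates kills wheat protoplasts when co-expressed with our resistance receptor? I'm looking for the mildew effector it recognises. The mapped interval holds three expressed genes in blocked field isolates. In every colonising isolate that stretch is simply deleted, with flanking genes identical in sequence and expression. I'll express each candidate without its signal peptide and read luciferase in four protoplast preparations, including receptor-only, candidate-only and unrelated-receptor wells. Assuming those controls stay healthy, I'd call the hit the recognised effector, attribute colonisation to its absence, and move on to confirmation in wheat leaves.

A drop in luciferase can reflect a toxic candidate, an autoactive receptor or a nonspecific response to expressing two proteins. Your candidate-only, receptor-only and unrelated-receptor wells address those in turn, and agreement across four preparations makes a poor transfection an unlikely cause. Removing the signal peptide is appropriate for an effector recognised inside the host cell. Killing confined to one pairing would therefore be good evidence of specific recognition.

The likeliest way to be misled is that one of the two negative candidates is also recognised but accumulates poorly in protoplasts. That would matter if you claimed that the hit is the only recognised effector, or that losing it alone is sufficient for colonisation. It would not make the positive result wrong, however, and colonising isolates lack all three genes, so they would escape recognition either way. Measuring protein from the negatives would not change your next experiment.

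Other explanations for colonisation have little support here. A deletion leaves no alternative allele whose recognition needs testing, and identical flanking sequence and expression argue against an effect on a neighbour. An unlinked suppressor is unnecessary to explain a trait that maps to this interval, with the deletion present in every colonising isolate. There remains a risk that overexpression in protoplasts exaggerates a response that is weak during infection. But the candidate was independently picked out by mapping and is expressed in the blocked isolates, so a coincidental artefact is unlikely, and intact tissue is the sensible place to take the question.

With one hit and healthy controls, you could reasonably call it an effector recognised by your receptor, and attribute colonisation to the deletion that removes it. Proceed to confirmation in wheat leaves as planned.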